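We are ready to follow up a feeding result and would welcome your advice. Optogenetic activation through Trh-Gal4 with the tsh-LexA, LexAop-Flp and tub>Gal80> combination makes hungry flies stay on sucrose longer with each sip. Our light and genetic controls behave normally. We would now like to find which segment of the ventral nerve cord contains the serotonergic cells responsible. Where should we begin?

Begin with the brain, because a search through cord segments could miss the responsible cells. Your combination can leave a few lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) neurons labeled, and the SEL cells' position suggests, without proving, that they respond to sugar. Co-stain for the effector and serotonin in several flies of that genotype, counting both clusters. For now, attribute the longer sips to cord, SEL and PLP cells together. Then remove any brain expression, confirm its absence and retest. If the effect remains, move on to individual segments.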